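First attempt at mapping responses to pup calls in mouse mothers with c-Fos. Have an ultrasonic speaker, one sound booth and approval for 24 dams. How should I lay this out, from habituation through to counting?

I'd run two groups of twelve, pup calls against ultrasonic noise bursts matched for bandwidth, timing and level. Three groups of eight, adding silence, is better only if you need a baseline enough to sacrifice power. Treat the first two dams per group as a technical check before committing the rest.

Use several recordings from pups about five to seven days old, sampled at 250 kHz or more. Borrow an ultrasonic microphone and verify roughly 65 to 75 dB SPL at head height, since ordinary sound cards can silently discard the calls. Mount the speaker above an open cage, as plastic lids block ultrasound.

Stagger matings so you can test every dam at the same postpartum age, around day five to seven. Habituate her to the booth in her home cage for an hour on each of the three preceding days. On test day, move the litter to a warm spot in another room, allow two to three quiet hours for handling and nursing Fos to decline, and play 30 minutes of sound. Perfuse 90 minutes after onset. That allows two dams a day, one per group, in alternating order. Film them, because searching also drives Fos, and arrange fostering or another approved endpoint for the pups.

Perfuse with 4% PFA, postfix overnight, sink in 30% sucrose and cut four series at 40 µm. Notch one side, since call responses in maternal auditory cortex favor the left. Bank sections in cryoprotectant, then stain one series in balanced batches with a single lot of titrated primary and a no-primary control.

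Choose your main regions beforehand, such as auditory cortex, medial preoptic area, paraventricular hypothalamus and amygdala. Image three or four matched sections per region where size permits, with fixed settings, and count blind in QuPath after checking it against hand counts. Analyze cells per square millimeter with the dam as the replicate, correcting for the number of regions.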